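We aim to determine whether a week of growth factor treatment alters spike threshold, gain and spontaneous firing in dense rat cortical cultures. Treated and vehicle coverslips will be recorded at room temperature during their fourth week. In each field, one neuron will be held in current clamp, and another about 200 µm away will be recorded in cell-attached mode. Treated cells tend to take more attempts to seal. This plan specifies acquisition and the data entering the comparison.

All outcomes will be collected 10 minutes after the latest seal or approach. Sealing mechanically initiates a calcium wave, and responding neighbors temporarily have thresholds about 2 mV lower and fire roughly a quarter more to injected current. Recording immediately could make extra attempts resemble a treatment effect. Bath solution in the pipette does not prevent the wave, and TTX and synaptic blockers do not contain it. Input resistance and capacitance stay constant throughout, so neither will count as evidence of recovery.

1. We will let the first cell recover for 10 minutes from its own seal, then measure baseline threshold and firing versus current before lowering the second pipette.
2. We will use the least pressure that keeps the tip clear, recognizing that even zero pressure can evoke weak responses.
3. We will monitor the first cell's voltage during the approach. A depolarization lasting tens of seconds marks a likely responder, with or without spikes. Its expected lag is distance divided by 50 µm/s, about four seconds here.
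4. We will release pressure, seal and log the time. Every additional attempt, successful or otherwise, resets the clock.
5. Both groups will wait the full 10 minutes, none of which will serve as spontaneous baseline.
6. We will record spontaneous activity, then deliver current steps, and compare treatments within each culture preparation.

Recovery timing is only coarsely established, and the wait is a precaution for the sealed cell itself. Pilot pairs will therefore receive steps about 2, 5 and 10 minutes after sealing. Each cell will be compared with its own baseline, with responders analyzed separately because unaffected cells dilute the shift. Cell-attached spikes will be binned by minute. If threshold and gain have not returned, or the rate is still drifting, we will lengthen the delay for both groups.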